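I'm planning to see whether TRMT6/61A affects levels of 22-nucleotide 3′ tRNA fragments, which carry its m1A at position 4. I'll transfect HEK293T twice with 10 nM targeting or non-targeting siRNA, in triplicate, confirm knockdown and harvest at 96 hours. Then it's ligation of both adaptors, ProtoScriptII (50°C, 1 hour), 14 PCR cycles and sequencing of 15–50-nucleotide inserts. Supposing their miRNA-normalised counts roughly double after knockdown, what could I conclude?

Let's trace what has to happen for a fragment to become a read. It must acquire both adaptors, and the reverse transcriptase must copy all the way from the 3′ adaptor through the 5′ adaptor. We are therefore counting molecules that can be copied completely.

Now we put m1A at position 4. The methyl group sits on the base-pairing face, and ProtoScriptII, an M-MuLV-derived enzyme, reads through it poorly. A cDNA that stops there lacks the second PCR primer site and disappears from the library. We don't even see a shortened read. Knocking down TRMT6/61A removes this obstacle from some fragments, while the largely unmodified miRNAs offer no correction for it.

How large would that effect need to be? Let's suppose abundance does not change at all. As a rough illustration, if 80% of fragments are methylated and 5% of those are copied, we recover 24 of every 100 molecules. If methylation falls to 55%, we recover about 48. A partial loss of methylation thus gives the entire doubling, and that is quite plausible after 96 hours of knockdown. The same bias could even conceal a real fall in abundance. Non-targeting siRNA and confirmation of knockdown cannot separate these possibilities.

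We could conclude only that knockdown doubles the fragments recovered by this protocol. The likeliest explanation is better copying of less methylated RNA, and a change in abundance remains unproven. To settle it, we would split each RNA sample and demethylate one portion with AlkB before library preparation, or use a read-through enzyme such as TGIRT, checking recovery with methylated and unmethylated synthetic fragments. A northern blot with a probe avoiding position 4 would give an independent measure. If the doubling vanishes, it reflected methylation, and if it persists with equal recovery, the levels really rose.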